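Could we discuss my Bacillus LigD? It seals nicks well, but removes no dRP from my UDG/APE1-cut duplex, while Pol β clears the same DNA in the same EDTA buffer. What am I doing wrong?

Most likely you need to fill the gap first. UDG/APE1 leaves a one-nucleotide gap beside the dRP. Pol β processes this directly, so your substrate is good, but Bacillus subtilis LigD apparently needs the upstream 3′ end to abut the downstream duplex. The lyase chemistry needs no metal, but filling does, so EDTA blocks it.

Replace the EDTA with about 0.6 mM MnCl₂, keeping metal in excess of any carryover. Compare no nucleotide, 10 µM templated dNTP and 10 µM matching NTP, which favours sealing. Start with 0.5–1 nM 3′-radiolabelled DNA and 60 nM LigD at 30 °C, sampling at 10, 30 and 60 minutes. Include enzyme-free controls and stabilise with fresh 100 mM NaBH₄ on ice before heating. Count adenylated and full-length products too, as LigD can purify already adenylated. An alkali-resistant sealed strand implies that the dRP was removed.

To work without metal, anneal a pre-filled nick whose downstream strand carries one extra, unpaired, 5′-phosphorylated deoxyuridine. UDG alone converts this to a dangling dRP, which LigD can release without nucleotides.

If release stays weak, try 500 nM LigD and compare 5 mM MgCl₂. If everything stays negative, check that the protein is full length and try borohydride trapping on the filled substrate beside Pol β, then a fresh preparation with the tag removed. Nick sealing can look healthy with only a small active fraction, which may be too little for a weak lyase.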